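Cap cells in a fly ovary stay dark when the genetic driver c587 switches on a fluorescent marker. The same driver nevertheless silences genes in them, probably because silencing takes less activity than visible fluorescence does.

Kidney cells on a chip can die from a compound without releasing more of the injury marker KIM-1. The marker must be both made and cut loose, and some compounds possibly hinder its release. In both cases, the signal demands more than the event does.

Exercise.

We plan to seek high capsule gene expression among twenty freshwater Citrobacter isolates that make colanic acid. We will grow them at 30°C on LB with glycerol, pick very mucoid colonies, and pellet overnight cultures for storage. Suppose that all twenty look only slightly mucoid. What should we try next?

Solution. Selection here rests on an indirect sign, which can stay faint when the underlying activity is strong. Expression matches the driver's activity or the kidney injury, and slime matches the marker. Abandoning these isolates could waste good candidates.

In E. coli K-12, mucoidy probably depends largely on shedding, so a modest colony can have much higher expression than a slimy one. Suspect this in Citrobacter, and rank the same twenty by wza RT-qPCR, normalised to 16S rRNA. Unlike the two examples, the hidden state may also spoil collection, because cells with anchored capsule can resist pelleting. Spin 1 ml at 3,300 × g for 10 minutes, compare mid-depth with starting turbidity, and retain cloudy supernatants.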